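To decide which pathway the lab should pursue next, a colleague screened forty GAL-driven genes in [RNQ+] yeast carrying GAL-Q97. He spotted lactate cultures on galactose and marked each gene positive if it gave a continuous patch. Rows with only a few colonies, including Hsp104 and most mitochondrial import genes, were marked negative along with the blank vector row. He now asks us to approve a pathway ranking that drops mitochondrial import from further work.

The ranking should wait, because its negatives include a known suppressor. With simultaneous induction, Q97 can aggregate before protection develops, leaving only isolated colonies that probably reflect progressive Rnq1 seed loss. He should count these against vector across independent transformants. Above all, he should repeat the spotting after overnight growth in selective 2% galactose, with densities equalized. Support for this step is still limited, so he must first see Hsp104 grow uniformly while vector stays inhibited. He can then rank pathways using preinduced hits that survive retransformation and still express Q97.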